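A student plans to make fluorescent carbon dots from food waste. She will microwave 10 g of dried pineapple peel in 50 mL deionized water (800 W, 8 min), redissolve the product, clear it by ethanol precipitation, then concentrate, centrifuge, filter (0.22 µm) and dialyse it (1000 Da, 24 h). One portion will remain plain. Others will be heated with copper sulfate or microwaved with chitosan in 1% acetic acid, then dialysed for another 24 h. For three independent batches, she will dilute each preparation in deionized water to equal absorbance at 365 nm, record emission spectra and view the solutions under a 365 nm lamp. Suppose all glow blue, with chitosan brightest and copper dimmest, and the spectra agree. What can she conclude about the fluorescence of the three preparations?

Let's imagine that all three batches agree and our interpretation is still wrong. We would need something shared by every batch, and the water is one candidate. Pure water, however, barely absorbs at 365 nm and does not fluoresce. It gives a weak, narrow Raman band near 417 nm, and trace organics may add a little background. To matter, that would have to rival a visible glow, which is very unlikely, and the same water could not create the ranking.

Working back to the dilution, we ask whether equal absorbance means equal light absorbed. Chitosan aggregates or copper precipitates could scatter light and inflate the reading. For chitosan, this would tend to understate its brightness. For copper, scattering would have to supply a substantial share of the reading to explain visible dimming, which is unlikely if the solution is clear.

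Further back, we reach dialysis. Heating biomass can produce small fluorescent molecules, and some may survive 24 hours of dialysis or remain bound to particles or chitosan. This is plausible, and repeat batches would not reveal it. It limits our claims about which species emits, but leaves a comparison of whole preparations intact.

So she can conclude that all three preparations reproducibly fluoresce blue under 365 nm excitation, with emission per absorbed photon ranking chitosan, then plain, then copper. Because absorbance was matched, integrated emission at the same instrument settings gives their relative apparent quantum yields. The chitosan treatment enhances fluorescence and the copper treatment reduces it, consistent with surface passivation and copper quenching, although these measurements do not establish either mechanism.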